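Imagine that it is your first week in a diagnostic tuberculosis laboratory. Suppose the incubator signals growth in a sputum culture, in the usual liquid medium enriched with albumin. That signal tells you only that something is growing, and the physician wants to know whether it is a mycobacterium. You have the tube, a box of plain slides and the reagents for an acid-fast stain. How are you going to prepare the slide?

Most of you would dry a drop, fix it with heat and reach for the carbol fuchsin. Do that with broth, and you will see too few bacilli. For about every third positive culture, you will see none at all. Heat is simply poor at keeping this material on glass, albumin or no albumin.

What you need is short-wave ultraviolet light, UV-C, after the heat. You then find many more organisms, and the false negatives practically disappear. The light turns the albumin into a film that is still there when staining is over. My bet, and I would give you good odds, is that the film pins down bacilli you would otherwise rinse away.

So take down the steps. Spread your drop a centimeter wide and let it dry in air. Give it two hours at 65°C. Now put it under UV-C, smear upward, with nothing covering it. In a crosslinker, use ten minutes at about 3.5 milliwatts per square centimeter. With the germicidal lamp in a safety cabinet, allow at least four hours. Those exposures fix the broth alone, so call them your first try for holding cells. Then stain in the ordinary way, and never assume you have killed what is on that slide.

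How will you know your lamp is up to it? Take a positive broth, make two smears and hide one under paper during the exposure. Count a hundred fields on each. If both have washed clear, ask whether the dose was adequate and whether the albumin was there. Stain some uninoculated medium too, to catch artifacts and carryover.

The treated slide will look hazy, perhaps darker and dirtier than you would like. Accept that. For the tube in front of you, heat the smear, irradiate it and stain it before you answer the physician.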